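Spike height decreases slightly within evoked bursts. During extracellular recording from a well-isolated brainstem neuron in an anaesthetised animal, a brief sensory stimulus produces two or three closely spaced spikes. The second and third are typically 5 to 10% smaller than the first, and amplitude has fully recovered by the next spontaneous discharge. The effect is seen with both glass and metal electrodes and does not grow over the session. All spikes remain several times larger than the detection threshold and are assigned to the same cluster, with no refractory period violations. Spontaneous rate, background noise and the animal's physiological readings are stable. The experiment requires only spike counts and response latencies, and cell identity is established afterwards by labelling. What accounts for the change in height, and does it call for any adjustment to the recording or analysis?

This is normal spike attenuation during a burst, and it calls for no change to the recording or analysis.

When spikes follow each other closely, some sodium channels have not yet recovered from inactivation, and potassium conductance is still raised from the preceding spike. The next action potential therefore rises a little more slowly and draws less current. Because the extracellular signal reflects that current, the recorded spike is smaller. The channels recover during the longer gap before the next spontaneous discharge, and full height returns. A drop of 5 to 10% is modest, and many healthy neurons show considerably more.

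The other observations fit this explanation. Seeing the effect with both glass and metal electrodes points to the cell as its source, while full recovery, a steady spontaneous rate and no worsening over the session argue against injury or drift.

Attenuation would matter only if later spikes fell below threshold or were sorted as a different unit, since either would undercount the evoked response. Here they remain several times above threshold and in one cluster, so the counts are sound. First-spike latency is unaffected, and any shift in threshold crossing for later spikes will be a small fraction of a millisecond, negligible for sensory response latencies. Identification rests on labelling, so it does not depend on spike height either.

Keep the present threshold and sorting settings, count every spike in the burst, and carry on with the experiment. If the decrement is visible in a published trace, one sentence in the legend noting that all spikes were detected and assigned to the same unit is enough.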